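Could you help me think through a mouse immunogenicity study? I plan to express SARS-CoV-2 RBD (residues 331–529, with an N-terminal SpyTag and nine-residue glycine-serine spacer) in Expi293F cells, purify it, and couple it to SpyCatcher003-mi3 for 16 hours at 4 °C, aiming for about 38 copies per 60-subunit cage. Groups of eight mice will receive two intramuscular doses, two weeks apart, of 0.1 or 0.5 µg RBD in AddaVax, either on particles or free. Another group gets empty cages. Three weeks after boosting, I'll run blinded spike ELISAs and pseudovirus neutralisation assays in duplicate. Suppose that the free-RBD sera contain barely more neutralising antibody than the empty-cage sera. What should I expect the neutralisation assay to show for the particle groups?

A pseudovirus assay measures reporter expression after spike-mediated entry, so its signal falls when antibodies block entry or when serum harms the cells or inhibits infection nonspecifically. Antibodies against mi3 or SpyCatcher have no target on the pseudovirus, and the empty-cage sera reveal any background from serum or immunisation. If the particles elicited no neutralising antibody, their dilution curves would overlap that background.

The weak response to free RBD could mean that the tagged protein is misfolded, in which case coupling would not rescue it. However, Expi293F cells support its disulfide formation and glycosylation, secretion selects for folded protein, and the tag sits on a flexible spacer away from the receptor-binding motif. Coupling at 4 °C is also gentle. Misfolding would have to affect most molecules to abolish the response. A much likelier explanation is that a submicrogram dose of a small monomer stimulates B cells poorly.

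Crowding could also hide neutralising epitopes, but 38 copies on a cage roughly 25 to 30 nm across leave room for flexibly tethered domains only a few nanometres wide. The RBD's termini lie close together, opposite the receptor-binding motif, so that surface should remain accessible. Partial masking might shift which epitopes dominate, but is unlikely to outweigh the gains from B-cell receptor cross-linking, better delivery to follicles and additional T-cell help from the scaffold. ACE2 binding to the finished particles would confirm accessibility.

Both particle groups should therefore neutralise strongly, well above the free-RBD and empty-cage groups. As a rough, assay-dependent estimate, half-maximal titres against matched spike should lie in the hundreds to thousands, with correspondingly strong spike ELISA signals. The 0.5 µg group may be somewhat higher, although the doses could be hard to distinguish after boosting. The dilution series should extend beyond 1:10,000 to capture the best responders.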